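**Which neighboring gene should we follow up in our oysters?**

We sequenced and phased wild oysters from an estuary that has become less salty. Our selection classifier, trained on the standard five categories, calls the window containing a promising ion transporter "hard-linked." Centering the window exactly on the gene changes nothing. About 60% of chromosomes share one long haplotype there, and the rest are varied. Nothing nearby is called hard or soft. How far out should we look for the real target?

**Best answer**

Keep the transporter on your list. Standard training assumes that sweeps have finished. A hard sweep at 60% can resemble the edge of a finished one, so it usually comes back linked however carefully you center it. Soft calls are uncommon in that situation, so their absence tells you little.

Give the model the missing answers by adding partial hard, partial soft, and linked versions of both. Start with 2,000 simulations for each of the nine classes, using your oysters' history, missing sites, and mispolarization rate. Let partial sweeps end anywhere from 0.20 to 0.99. Use 11 subwindows, moving the target from the center to a random flank for linked examples. Add iHS and SAFE summaries to your usual statistics, normalize across subwindows, and retrain a convolutional network.

That typically rescues most partial hard sweeps while preserving the original categories' accuracy. Results aren't consistent across labs, though, so test both models on fresh oyster simulations, including sweeps at 0.60. Neighboring windows can still be confused, and introgression or balancing selection can also earn a partial-sweep call.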